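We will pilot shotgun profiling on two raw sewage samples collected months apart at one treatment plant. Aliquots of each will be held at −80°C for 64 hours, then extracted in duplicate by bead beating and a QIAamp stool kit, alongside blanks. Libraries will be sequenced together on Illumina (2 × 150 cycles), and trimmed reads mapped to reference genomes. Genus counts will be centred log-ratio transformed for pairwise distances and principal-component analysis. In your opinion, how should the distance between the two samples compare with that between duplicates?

If your pilot misled you despite clean blanks and tight duplicates, I would look first at freezing, because both duplicates inherit its effects. Thawing can rupture fragile cells and change their DNA recovery. However, both samples get the same treatment, and a consistent proportional loss of any genus cancels from their centred log-ratio distance. To erase the separation, freezing would have to push the distinguishing genera below detection or act differently in a way that opposes the real differences. That is unlikely after one spell at −80°C, particularly as released DNA remains extractable unless you discard liquid after thawing.

The other concern is that one plant's sewage can be fairly stable, while rare genera give noisy log ratios. Still, months of changing temperature, rainfall and inputs can plausibly shift many genera around twofold, against roughly 10 to 20% variation between extractions for well-counted genera. Filtering very sparse genera will keep their noise from diluting that contrast.

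I expect the distance between samples to clearly exceed that between duplicates, plausibly by a few times for well-counted genera. The duplicates should form two pairs separated along the first principal component.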